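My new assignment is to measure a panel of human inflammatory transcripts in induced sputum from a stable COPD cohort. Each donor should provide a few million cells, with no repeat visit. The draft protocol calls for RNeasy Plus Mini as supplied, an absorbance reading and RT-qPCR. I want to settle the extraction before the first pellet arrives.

I can't rely on the eliminator column alone, because sputum RNA comes through it with bacterial DNA still present. That would inflate my concentrations, and no human-specific control would warn me.

Could I digest it afterwards? That can take six rounds and cost up to half my nucleic acid, and the Ct values end up higher than with bead treatment, particularly for long amplicons. With one visit per donor, that is a bad trade.

Instead I'll give each million-cell aliquot the recommended lysis buffer volume and 5 minutes of vortexing with mixed 0.5 and 1.0 mm ceramic beads. I'll spin for 1 minute at 12,000 × g, apply the supernatant to the eliminator, and purify the flow-through. This takes bacterial DNA below endpoint PCR detection. I mustn't substitute 3 mm glass beads, or switch to TRIzol, Direct-zol or TriPep, as each change leaves DNA behind.

Once my polymerase passes a no-template test, I'll run universal bacterial primers on untranscribed RNA, an extraction blank and a spiked aliquot. I'll add the beads to the protocol now and reserve DNase for bands that persist beside clean blanks.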